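Study guide: when the default misleads

A hasty reader would take identical culture conditions as the fairest test of whether stem-cell-derived lung cells resemble those taken from tissue. But the supporting fibroblasts that the tissue cells need make the derived cells lose identity markers, so the resemblance is understated.

In mass spectrometry, peptides are identified by breaking them in collisions. Those with more charges than basic residues can do best at about half the default energy, probably because a loosely held proton eases cleavage. The default weakens their useful fragments.

In both, one setting suits some candidates and handicaps others.

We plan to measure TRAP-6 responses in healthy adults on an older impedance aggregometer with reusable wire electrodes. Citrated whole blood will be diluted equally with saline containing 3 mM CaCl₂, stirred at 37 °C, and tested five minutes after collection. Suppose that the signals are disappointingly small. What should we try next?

Everything is being judged at a single setting, which may lie far from this recipe's best.

| Case | Fixed setting | Candidate at risk |
|---|---|---|
| Lung cells | Fibroblast support | Derived cells |
| Peptides | Collision energy | Highly charged ions |
| Blood | Time since draw | Calcium diluent |

We might therefore condemn good electrodes. Unlike collision energy, though, the delay may be dictated by the job, in which case the diluent has to change.

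In multiple electrode aggregometry, calcium helps rested citrated blood, but its TRAP response is about 30% depressed at five minutes. The plain-saline response is already full, and appears greater. The cause is unknown, so on this instrument it is only a suspicion. Split several donors' samples between 154 mM NaCl with and without 3 mM CaCl₂, and test at five and 30 minutes. If saline leads early and calcium later, use saline for immediate tests and keep calcium for rested blood.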